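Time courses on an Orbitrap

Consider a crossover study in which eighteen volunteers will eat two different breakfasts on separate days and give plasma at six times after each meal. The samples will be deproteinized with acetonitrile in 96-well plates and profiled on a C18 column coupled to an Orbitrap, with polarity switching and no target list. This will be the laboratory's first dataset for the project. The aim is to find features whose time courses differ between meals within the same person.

Changes within one person are often small, so variation introduced during extraction can hide them. Acetonitrile alone removes protein well and yields slightly more features, but the measurements are weaker and more variable than they need to be. Bringing plasma to 1% formic acid before precipitation raises average signal in both polarities and improves reproducibility, mainly in positive mode. The acid may release hydrophobic metabolites from proteins, although the cause is unsettled and larger peaks do not prove more complete recovery.

Prepare the plates as follows.

1. Thaw the plasma on ice and combine a little of every sample to make a pooled control. Keep each volunteer's samples on one plate, in randomized positions.
2. Dispense 50 µL of plasma, pooled control or blank water into each well. Use plates rated for your centrifuge.
3. Add 5.6 µL of 10% aqueous formic acid to every well and mix. This gives 1% (v/v). Going higher, up to 5%, brings no further gain.
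4. Add four volumes of cold acetonitrile. Follow the same column order and pace as for the acid, so that all wells have the same acid contact time.
5. Seal, vortex and chill for 30 minutes.
6. Pellet the protein at 4 °C. A conventional spin is 16,000 × g for 15 minutes, so transfer the mixtures to tubes if the plates or rotor cannot take that force.
7. Collect the supernatants and inject them in random order, with pooled controls at regular intervals.

It is tempting to save a pipetting pass. Putting the acid in the acetonitrile, at 1% relative to the sample volume, also reduces variability, but slightly less well. Acidifying finished extracts partly tightens replicates and does not raise signal. Because preparing some plates differently would confound extraction with biology, program the separate acid addition ahead of the solvent for every plate in the study.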